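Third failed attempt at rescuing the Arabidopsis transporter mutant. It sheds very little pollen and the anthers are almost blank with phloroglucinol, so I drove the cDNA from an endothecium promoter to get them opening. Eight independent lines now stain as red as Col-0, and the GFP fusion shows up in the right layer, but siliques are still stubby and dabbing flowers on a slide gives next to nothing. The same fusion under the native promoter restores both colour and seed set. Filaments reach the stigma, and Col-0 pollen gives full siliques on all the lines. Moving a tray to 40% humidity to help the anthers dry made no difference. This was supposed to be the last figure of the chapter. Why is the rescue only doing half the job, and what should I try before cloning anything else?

Most likely the transporter is also needed outside the endothecium, and the anthers may have been opening all along with little pollen to shed. Phloroglucinol mainly detects lignin's coniferaldehyde groups, so an almost blank anther can still be lignified and open normally. The native promoter rescue shows that the fusion works, but it could restore colour and fertility independently. Eight red lines make weak expression unlikely.

There are three possibilities worth checking.

1. The pollen is defective because the tapetum or the grains themselves need the gene. This is my first bet, and would give few, collapsed or clumped grains. Rescue would need expression there.
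2. The pollen is good but trapped, because the septum or stomium doesn't break. Dry air wouldn't necessarily overcome that, but opening anthers by hand should give seed.
3. The endothecium is lignified too late or in the wrong pattern. Phloroglucinol colour doesn't tell you whether it has the bands needed to bend the wall. That would call for an earlier or better matched promoter.

Start with Alexander staining of intact anthers from stage 12 buds and fresh flowers, since pollen can abort late. Compare Col-0, the mutant, the native rescue and two or three endothecium lines. That takes an afternoon, and sparse or green grains point to the first cause. Also look at freshly opened flowers under the dissecting microscope to see whether the anthers actually split, especially in the untransformed mutant.

The same day, tear open mature anthers and rub the contents onto about ten emasculated Col-0 pistils, using Col-0 anthers treated identically as a control. Good seed set means the pollen works and release is the problem. Poor set despite plenty of magenta grains still implicates pollen, since staining doesn't prove it can germinate.

If the pollen works, section anther stages 11 to 13 to check the septum and stomium, and examine the bands in cleared anthers. Either way, image GFP in your native promoter line from about flower stage 9 onwards. Any additional tissue that lights up is your candidate for the next promoter. In the same session, compare endothecium autofluorescence in cleared mutant and Col-0 anthers at identical settings, exciting at 405 nm and collecting at 420 to 530 nm. Retained signal suggests altered lignin composition, which needs chemistry to confirm, while weak signal supports reduced deposition.

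You probably still have your last figure. The four genotypes, with phloroglucinol, anther opening, pollen staining and seed set, would show that endothecial expression restores wall staining but is insufficient for fertility. Only suggest impaired dehiscence if anthers stay shut or open late with pollen inside.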